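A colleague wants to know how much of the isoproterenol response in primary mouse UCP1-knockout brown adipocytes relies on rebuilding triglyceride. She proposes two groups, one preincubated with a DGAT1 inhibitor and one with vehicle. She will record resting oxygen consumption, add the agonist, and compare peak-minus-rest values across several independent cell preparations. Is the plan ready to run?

**Review:** The point to consider in a preincubation design is whether the compound makes the response look smaller merely by raising the value subtracted. That is a real problem when these adipocytes receive thapsigargin to block SERCA. Resting respiration goes up, the stimulated maximum holds, and the experiment needs readings from both before and after the drug.

Her only inhibitor targets DGAT1, for which the conventional design is reliable in these cells. Blocking the enzyme cuts the response by roughly half, and knocking it down also reduces the response, so the interpretation has support that doesn't depend on a drug. Moving the inhibitor into an injection port would lengthen the assay without being needed for her question, and SERCA2 knockdown or calcium chelation would address a different pathway.

She should keep both groups on each plate, match their solvent concentrations, and treat the cell preparations as her replicates. The plan can go ahead as written, with a reduced increment read as evidence that DGAT1 contributes to the response.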